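A yeast geneticist would reasonably expect relentless cutting of a chromosome to kill the cell. But cut near a dispensable tip in fission yeast, and the cell can discard it, gain a new end and live. Counting survivors then makes an excellent nuclease look useless. More generally, a downstream consequence can be absent while the activity is going strong.

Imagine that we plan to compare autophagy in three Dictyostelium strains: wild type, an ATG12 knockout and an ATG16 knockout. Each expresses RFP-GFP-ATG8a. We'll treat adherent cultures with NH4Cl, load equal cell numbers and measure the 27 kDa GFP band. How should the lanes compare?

Again we're counting an aftermath, and we'll miss any activity that doesn't lead to it. Removing ATG8a is our chromosome cut. Splitting GFP from RFP is our cell death, which may never follow. We could get three blank lanes and miss both defects.

In fact, in NH4Cl-treated Dictyostelium, autophagy can leave the fluorophores joined, at about 54 kDa, with no detectable free GFP. So look across 20–100 kDa, and identify your construct's product with antibodies to both fluorophores. On the anti-GFP blot, subtract background and divide the joined pair by itself plus the 70 kDa reporter. Expect that fraction to be highest in wild type and lower, though not necessarily zero, in the knockouts.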